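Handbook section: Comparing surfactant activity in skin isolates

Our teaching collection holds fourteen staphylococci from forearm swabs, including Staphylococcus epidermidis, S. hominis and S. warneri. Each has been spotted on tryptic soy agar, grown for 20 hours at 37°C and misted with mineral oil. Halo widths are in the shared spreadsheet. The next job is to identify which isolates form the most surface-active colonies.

Sorting that spreadsheet could put the wrong isolate first. Species make different phenol-soluble modulins, and poorly soluble ones appear to stay near the colony, giving small halos despite high activity. How often this happens is unknown, so test all fourteen both ways.

1. Spot 5 µL on paired plates, using three independent cultures to estimate error.
2. Mist one plate, photograph immediately and measure from colony edge to halo edge. This records reach.
3. Vortex each unsprayed colony in 500 µL of sterile water for 10 seconds. Match optical densities if colony sizes differ, so growth does not decide the order.
4. Place 20 µL on flat Parafilm and measure its diameter after one minute. This is the essential check, because nothing has to cross agar.
5. Run water and 1% SDS to set the scale: (sample − water) / (SDS − water).
6. Rank colony activity by drops and reach by halos. Retest disagreements and report both values, since averaging hides the distinction. Record "inactive" only when both are negative.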